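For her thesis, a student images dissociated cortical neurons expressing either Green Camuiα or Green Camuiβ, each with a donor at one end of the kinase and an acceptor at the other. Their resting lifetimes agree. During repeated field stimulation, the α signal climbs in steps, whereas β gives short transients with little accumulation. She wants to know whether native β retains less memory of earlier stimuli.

**1. Why do matching tags and resting lifetimes leave her question open?**

Neither establishes that the subunits assemble. CaMKII stays active because neighbours in a holoenzyme phosphorylate each other, and the layout that preserves α holoenzymes seems to disturb β. Unassembled sensor should give just such short, poorly accumulating responses.

**2. What should she measure first?**

She should measure each sensor's oligomeric state. She expresses the sensors and singly tagged versions of both isoforms separately in HEK293 cells for two days, then sonicates and ultracentrifuges. She runs the supernatants through a Superose 6 size-exclusion column, following GFP fluorescence. Holoenzymes emerge near their reference. Extra peak area later in the run indicates incomplete assembly, provided a denaturing gel excludes cleavage.

**3. If β assembles poorly, has she disproved an isoform difference?**

No. The effect in neurons is inferred from lysate, and endogenous subunits could partly rescue assembly. She should alter linkers or add untagged subunits, verify the size, and repeat the stimulation. A difference that vanishes with restored assembly points to an artefact.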